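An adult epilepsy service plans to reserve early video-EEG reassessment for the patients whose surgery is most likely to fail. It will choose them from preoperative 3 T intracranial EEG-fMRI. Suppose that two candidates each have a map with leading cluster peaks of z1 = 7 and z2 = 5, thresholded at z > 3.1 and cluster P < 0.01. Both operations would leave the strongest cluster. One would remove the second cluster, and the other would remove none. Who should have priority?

**1. Are these maps confident enough to use?**

Yes. Medium confidence requires 0.0813·z1 + 0.6135·(z1 − z2) to exceed 1, and here it comes to about 1.8. Without this screen, predictions of failure are unreliable.

**2. Why should the two candidates not get the same risk label?**

A surviving main peak warns of poor outcome when every significant cluster survives with it. After removal of a weaker cluster, patients often do well, so that map is indeterminate. Labelling both as failures would direct many appointments to people who turn out not to need them.

**3. What should the service do before allocating places?**

The evidence is retrospective and differs from lab to lab, so it should check its own screened cases. It should compare peak-resected with nothing-resected maps by Fisher's exact test on Engel I–II versus III–IV beyond one year. It should also tabulate both spared-peak groups, counting patients once and recording resection size. Once enough local cases confirm the warning, it should prioritise the candidate with no cluster removed and schedule the other on clinical grounds.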